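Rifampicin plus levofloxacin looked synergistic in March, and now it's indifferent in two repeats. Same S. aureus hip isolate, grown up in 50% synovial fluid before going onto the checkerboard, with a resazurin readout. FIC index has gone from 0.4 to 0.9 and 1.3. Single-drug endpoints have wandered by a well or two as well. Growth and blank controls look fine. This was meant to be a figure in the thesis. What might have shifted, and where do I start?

My best bet is a variable inoculum. S. aureus clumps in synovial fluid, so the same optical density can deliver quite different cell numbers and aggregate sizes. A few extra hours can turn microscopic aggregates into visible clumps that may respond differently, so compare your preculture times. A one-well shift in both single-drug MICs can double the FIC index, so your wandering endpoints could explain most of the change, and March may be the outlier.

Next I'd suspect a different fluid batch or extra freeze-thaws, then the drug stocks, particularly rifampicin, which degrades with light and storage. Resazurin timing also moves endpoints while leaving controls looking fine.

Start by reanalysing all three runs with one cutoff, such as 90% signal reduction, and the same FIC rule. Then run single-drug MICs with fresh stocks, comparing broth-grown and synovial-grown inocula, with ATCC 29213 as a control. Wash and disperse the clumps, and plate to confirm about 5 × 10⁵ CFU/ml. Scatter confined to the synovial culture implicates the preculture, while a difference between old and fresh stocks implicates the drugs.

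Once endpoints hold within one well, run three independent checkerboards in duplicate, with one fluid pool and fixed preculture and resazurin times. If intact aggregates are your target, dose at a set size, and test both microscopic and visible ones before generalising. Clumping speed varies between labs, so check your timing by microscopy.

If the index stays above 0.5, report no interaction and show every run. That is unsurprising for this pair, which is used mainly to prevent rifampicin resistance. A time-kill with plating on rifampicin agar would test that, and could make a better thesis figure.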